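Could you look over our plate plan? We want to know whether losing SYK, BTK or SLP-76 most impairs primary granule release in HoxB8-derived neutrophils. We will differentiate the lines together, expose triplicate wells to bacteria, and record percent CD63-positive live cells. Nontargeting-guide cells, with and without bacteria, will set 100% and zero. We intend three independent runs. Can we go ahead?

Your whole comparison rests on one marker meaning one thing. Markers earn that reputation where people have looked, and unexamined carriers then get lumped in with the familiar one. Mouse geneticists meet this with a GFAP-CreER line aimed at glia: it also acts in rare skin vessel cells, easily missed until someone adds a vessel stain.

In your cells, CD63 travels on other vesicles as well as primary granules. A knockout that stops only the granules would seem to go on secreting, and you could put your most important gene last. This probably explains how CD63 can hold at around half when myeloperoxidase release is completely blocked. The evidence is narrow, and the mismatch changes with the pathway, so I can't offer a correction factor. Your zero introduces an opposite error, because these particular knockouts have less surface CD63 at rest, which you would score as inhibition.

Please make two changes first. Add bacteria-free wells for each knockout, and collect all supernatants for myeloperoxidase ELISA before staining the pellets. Within each run, subtract every line's own resting value and calculate inhibition as 100 × (1 − knockout increase/control increase). Check that viability and bacterial uptake are comparable, then rank on mean myeloperoxidase inhibition, with CD63 reported beside it.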